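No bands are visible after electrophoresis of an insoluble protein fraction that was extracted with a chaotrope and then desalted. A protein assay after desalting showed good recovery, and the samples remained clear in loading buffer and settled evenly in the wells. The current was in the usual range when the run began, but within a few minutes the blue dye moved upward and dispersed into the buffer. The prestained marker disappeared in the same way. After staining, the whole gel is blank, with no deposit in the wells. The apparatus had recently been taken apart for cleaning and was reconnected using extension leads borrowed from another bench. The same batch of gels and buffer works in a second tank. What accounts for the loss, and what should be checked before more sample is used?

The polarity was almost certainly reversed, most likely at the borrowed extension leads. Bromophenol blue and SDS-coated proteins are negatively charged, so with the positive electrode at the top they move out of the wells into the upper buffer. The current looks normal either way, and the loss of the marker clears your extraction of blame.

With the supply off and unplugged, trace each lead from end to end, ignoring its color. The black negative outlet must connect to the upper or inner chamber, and the red positive outlet to the lower or outer chamber. If the leads are correct, check that the lid and electrode assembly were refitted the right way round and that no internal wires were swapped during cleaning. A continuity meter will settle any doubt.

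Then run marker alone in fresh buffer, ideally with the original leads. Within five minutes at 80 to 100 V, the dye should move down into the gel. The top electrode should also bubble more vigorously, because the cathode makes about twice as much gas. If the fault persists, use the second tank until this one is repaired.

The loaded protein is too dilute to be worth recovering, but your remaining extract should be fine to run as it is.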